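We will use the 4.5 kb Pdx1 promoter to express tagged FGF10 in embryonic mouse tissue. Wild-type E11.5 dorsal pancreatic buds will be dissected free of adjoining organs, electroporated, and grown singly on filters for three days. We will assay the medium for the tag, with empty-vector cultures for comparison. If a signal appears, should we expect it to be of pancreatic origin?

Assigning a secreted product to one organ on the strength of its promoter can be risky. Related tissues may use that promoter unnoticed, and their output is then credited to the target. In whole embryos, Pdx1-driven FGF10 is also made in lung, probably because it sustains cells with fleeting early promoter activity. About half of founders have malformed lungs, and every lobe needs sampling.

For that confusion to arise, a second organ must be present and carry the construct. Here DNA is delivered after the pancreatic bud has been isolated, so tagged protein above background must come from the explant. Proceed as drafted.

1. Electroporate and culture the buds singly.
2. Set background from the empty-vector medium.
3. Report any excess as secretion by the pancreatic explant.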